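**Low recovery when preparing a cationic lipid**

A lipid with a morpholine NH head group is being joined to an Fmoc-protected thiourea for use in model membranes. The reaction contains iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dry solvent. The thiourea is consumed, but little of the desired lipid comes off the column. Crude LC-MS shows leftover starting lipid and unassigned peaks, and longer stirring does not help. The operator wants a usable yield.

**Likely cause.** The base is consuming the carbodiimide made from the thiourea. TMP has an NH of its own, and its four methyl groups do not stop it from competing with a secondary amine partner.

**Check.** Look for a neutral mass 107.16 Da above the thiourea, which marks the TMP adduct. A mass 15.98 Da below the thiourea points to water instead.

**Fix.** Leave TMP out entirely, since a smaller charge still competes. Use N-ethylmorpholine, whose tertiary nitrogen cannot form a lasting guanidine. Do not skimp for fear of deprotection, because Fmoc tolerates a large excess and the yield benefits.

As a first attempt, dissolve 0.11 mmol of lipid in 2–4 mL of dry dichloromethane. Add 0.12 mmol of iodine, then 1–2 mmol of N-ethylmorpholine, then 0.10 mmol of thiourea. Stir at room temperature and look for product at the combined partner masses less 33.99 Da.

**Scope.** These conditions are unproven for lipids. Test 5, 10 and 20 equivalents of base on a small scale, and work where the yield plateaus.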